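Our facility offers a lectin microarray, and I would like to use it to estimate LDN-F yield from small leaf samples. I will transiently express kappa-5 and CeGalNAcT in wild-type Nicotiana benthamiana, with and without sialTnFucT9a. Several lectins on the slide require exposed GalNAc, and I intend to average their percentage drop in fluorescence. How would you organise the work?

Start by swapping that hybrid for schistosome FucTD or FucTE, which give mostly LDN-F here. The hybrid also makes substantial fucosylated terminal GlcNAc. All those lectins confuse missing GalNAc with masked GalNAc, so averaging them still overestimates yield.

Screen on the array, then verify each construct once by negative-ion MALDI-TOF of released, anthranilic acid-labelled glycans, with and without combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase treatment. For glycans with core xylose and fucose, proceed when LDN-F at m/z 1860 dominates and no resistant side product remains at 1657.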